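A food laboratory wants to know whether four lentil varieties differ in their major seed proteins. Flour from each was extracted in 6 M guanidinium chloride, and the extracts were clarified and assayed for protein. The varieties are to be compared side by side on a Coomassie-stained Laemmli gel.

The extractant, guanidinium, precipitates dodecyl sulfate. Yet enough protein apparently enters the gel early, so clearing the leftover solid and salt can replace cleanup. Salt affects migration, so match all extracts at 3 M, here by adding equal volumes of water. Boil four parts with one part 5× Laemmli buffer and load. Protein must enter before rinsing, so apply 80 V until precipitate appears and dye penetrates the stacking gel. Switch off, flush the wells, renew the running buffer, and continue. Evidence is limited, so check known proteins with and without guanidinium.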